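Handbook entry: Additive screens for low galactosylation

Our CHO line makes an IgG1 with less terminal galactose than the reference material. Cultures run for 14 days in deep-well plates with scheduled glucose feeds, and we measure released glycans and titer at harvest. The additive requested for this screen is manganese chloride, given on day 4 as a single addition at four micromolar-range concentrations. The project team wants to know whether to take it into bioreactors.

A hasty screen can wrongly reject an additive when that additive is a sugar precursor. Galactose or fucose may look inactive as a bolus over full glucose, yet work when replacing a substantial share of it. Manganese, however, is a galactosyltransferase cofactor that acts at trace levels, so ordinary boluses are appropriate.

1. Keep the full glucose feed in every well, because manganese supplies no sugar.
2. Add the planned doses to replicate wells, and give controls the same volume of water so that dilution matches.
3. Track viability and titer, because excess manganese can harm cells.
4. Compare galactosylation with controls and choose the lowest useful dose. Accept a flat response as a negative for these conditions, since there is no sugar fraction to adjust.
5. Confirm any hit in pH-controlled bioreactors, because plate effects can change there.

If a later screen gives a negative for a sugar, check it by replacement in our line. Results differ between labs, and the sugar-to-glucose ratio has not been separated from dose and timing.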